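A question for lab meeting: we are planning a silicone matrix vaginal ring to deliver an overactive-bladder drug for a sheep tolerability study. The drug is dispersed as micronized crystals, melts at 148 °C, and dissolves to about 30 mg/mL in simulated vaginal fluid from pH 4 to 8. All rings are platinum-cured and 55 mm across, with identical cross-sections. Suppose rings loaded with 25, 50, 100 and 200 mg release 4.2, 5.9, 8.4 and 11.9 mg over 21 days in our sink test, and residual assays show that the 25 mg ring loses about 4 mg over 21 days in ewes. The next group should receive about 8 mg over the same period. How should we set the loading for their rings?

Your four rings follow a clear pattern. Each doubling of the loading raises release about 1.4 times, so it takes four times the drug to double the dose. That square root dependence is what dispersed crystals should give as a depleted layer grows inward from the surface. It points to about 100 mg, and the 25 mg ring's agreement between bench and ewe supports carrying the curve over.

If a well-made 100 mg ring nevertheless delivered much less than 8 mg, the likeliest explanation would be that the animal could not clear drug as fast as the silicone supplied it. The small volume of vaginal fluid would approach saturation, and extra loading would buy very little. The match at 25 mg could then have concealed a ceiling just above that dose.

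Your solubility makes this hard to believe. The target averages about 0.4 mg a day, which would dissolve in roughly 13 microliters of fluid. Even the faster release on the first day should leave plenty of room, given fluid turnover and absorption. The nearly neutral vaginal pH of sheep should not matter either, since solubility holds from pH 4 to 8.

Could the higher loading overshoot instead? A soluble drug can draw in water and open channels, but 100 mg in a ring weighing several grams is far too little to form a connected network of crystals. Melting is unlikely at ordinary curing temperatures below 148 °C, and serious inhibition of the platinum catalyst should already have shown up in your rings, which stay on the curve through 200 mg.

I would load the rings with 100 mg, keeping the particle size, geometry and cure unchanged. Interpolation gives 90 to 95 mg, but that difference is probably smaller than the variation between ewes, and you have already characterized the 100 mg ring. I am quite confident it will release close to 8 mg over 21 days. Just repeat the residual assay on the used rings to document the dose.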